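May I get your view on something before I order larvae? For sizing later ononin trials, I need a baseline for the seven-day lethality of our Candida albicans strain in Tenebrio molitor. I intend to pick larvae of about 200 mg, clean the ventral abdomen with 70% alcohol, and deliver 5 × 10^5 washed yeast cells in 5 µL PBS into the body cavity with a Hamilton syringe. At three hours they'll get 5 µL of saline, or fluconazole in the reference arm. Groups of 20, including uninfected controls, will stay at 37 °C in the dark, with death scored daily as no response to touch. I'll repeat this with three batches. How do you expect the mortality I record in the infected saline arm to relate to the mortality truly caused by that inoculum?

Your touch test registers immobility from any cause, so I would ask what you would see if the yeast were harmless. The main source of deaths would be two punctures and 10 µL of fluid, followed by a week at 37 °C. That volume is about 5% of body mass, given in two doses three hours apart, which mealworms of this size should tolerate. To distort your baseline seriously, handling and heat would have to kill several larvae per group. My rough expectation is zero to two, and your uninfected controls will show this if they receive both injections.

Larvae approaching a moult or pupation can also look dead. They usually still twitch when prodded, though, whereas dead ones stay unresponsive and darken, so daily checks should resolve nearly all of these.

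I expect your recorded mortality to track the mortality caused by the inoculum closely, exceeding it by a few percentage points at most. For example, 70% mortality against 5% in controls gives (70 − 5)/(100 − 5), or about 68% attributable to infection. Go ahead and order the larvae, give the controls PBS followed by saline, and use the three batches to size your ononin trials.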